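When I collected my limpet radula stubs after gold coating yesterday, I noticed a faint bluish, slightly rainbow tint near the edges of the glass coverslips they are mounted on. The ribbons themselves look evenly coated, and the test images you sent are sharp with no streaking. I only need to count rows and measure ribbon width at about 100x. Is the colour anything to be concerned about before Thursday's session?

No, the colour is harmless. Very thin gold on glass often looks bluish or slightly iridescent, particularly near edges where the coat thins out. Sharp test images without streaking show that the ribbons are conducting well enough for row counts and widths at 100x, so there's no need to recoat.

Keep the stubs in a closed box, ideally with silica gel, and go ahead on Thursday.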